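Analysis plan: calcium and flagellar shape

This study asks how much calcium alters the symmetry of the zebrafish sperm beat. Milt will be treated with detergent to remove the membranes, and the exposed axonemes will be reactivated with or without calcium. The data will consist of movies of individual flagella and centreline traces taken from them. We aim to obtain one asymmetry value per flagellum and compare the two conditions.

The number of traceable flagella depends on ATP and calcium together. As ATP rises, beating accelerates but fewer sperm reactivate, and at pCa 4 a concentration of 150–200 µM can leave none moving. Borrowing a millimolar recipe, or tuning one in EGTA, therefore risks an empty calcium group. We will select ATP in calcium before collecting any waveforms.

1. All solutions will use a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Sperm will be demembranated in 20 volumes of base plus 0.1 mM EGTA and held on ice for no more than an hour.

2. Reactivation will take place in 10 volumes of base with ATP and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4). ADP will stay at 50 µM to narrow the spread of frequencies.

3. Both conditions will be screened at 50, 100, 150 and 200 µM ATP, with fraction beating and frequency recorded separately. The concentration yielding the most steadily beating cells in calcium, probably near 50 µM, will apply throughout. Failure confined to calcium will prompt a reduction in ATP before any claim of calcium arrest.

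4. Sperm attached by the head, with free flagella, will be recorded at about 100 frames per second. At least five frames covering one cycle will be traced.

5. Each flagellum's pooled tangent angles will be fitted to θ(s) = κs + b, where s is arc length. Asymmetry is |κ|, which can reveal differences missed by a curvature ratio at one position. Residuals should oscillate symmetrically, and skew will lead us to analyse flagellar regions separately.

6. The fraction beating will accompany every waveform summary. Normal cells should be nearly symmetric in EGTA, and slower and more asymmetric in calcium.

Evidence for the ATP ceiling is narrow and its mechanism is unknown, so any buffer change will require a new screen. Frequencies will not be interpreted as physiological.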